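Skimming a peptide spectrum, I'd have taken a peak 26 Da high for a modification already in the sample. Today's reading says it can come from the triethylamine used in preparation, whose trace acetaldehyde condenses onto the peptide's amino terminus. What I want to remember is that a helper reagent can contribute atoms, splitting one compound into several before anyone measures it.

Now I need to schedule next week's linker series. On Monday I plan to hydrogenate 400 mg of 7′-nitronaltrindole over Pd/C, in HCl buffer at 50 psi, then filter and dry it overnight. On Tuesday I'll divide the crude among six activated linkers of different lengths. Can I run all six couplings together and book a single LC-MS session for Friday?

All six depend on one reactive step whose output I'd be taking on trust. If that step makes a variant with the same working group, everything downstream inherits it. The HCl is my triethylamine, included for convenience, and the morphinan is my peptide. By Friday I could have six mixtures, each short of the intended conjugate, and be blaming the couplings or excessive reduction.

The peptide story wouldn't tell me what forms. It is simply known that this hydrogenation can give a monochlorinated amine, 34 Da heavier, probably substituted on the phenol ring and still able to couple. Its extent is uncertain and its mechanism unknown, so I have no identified impurity to scavenge, as the peptide people do. I can leave out the chlorine source, though.

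I'll change Monday's reaction to free base and acetic acid, and book positive-ion LC-MS for that afternoon as well. I want 430.21, with no separately eluting 3:1 pair at 464.17 and 466.17, and I'll call nothing over-reduced unless its mass agrees. Tuesday morning stays free for purification if needed. Once the amine passes, all six couplings can run together.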